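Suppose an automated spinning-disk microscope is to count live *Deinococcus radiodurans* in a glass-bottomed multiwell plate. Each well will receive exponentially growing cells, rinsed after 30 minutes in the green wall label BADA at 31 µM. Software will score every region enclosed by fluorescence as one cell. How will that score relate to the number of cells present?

The software separates two sisters only if their shared septum is visible. In these cells, such a pulse labels the outer wall but can leave septa dark. Each affected pair then yields one region, so N cells that include D such pairs give a score of N − D, barring other errors. Green outlines alone cannot supply D, so you need a second boundary marker.

The membrane stain Nile Red reveals the missing septa. Add it at 15 µM for the pulse's last 15 minutes, rinse in medium and image immediately. Inspect the noisier red channel separately, and count the compartments it outlines.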